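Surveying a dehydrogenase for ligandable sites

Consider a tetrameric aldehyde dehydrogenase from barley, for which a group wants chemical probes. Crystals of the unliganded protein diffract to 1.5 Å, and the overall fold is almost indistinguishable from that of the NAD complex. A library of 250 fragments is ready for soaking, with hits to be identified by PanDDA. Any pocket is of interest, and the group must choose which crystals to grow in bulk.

Grow the crystals with saturating NAD, even though hits anywhere are welcome. Start at 5 mM, aiming for an occupancy, L/(L + Kd), above 95%, where L is the drop's free NAD concentration. An empty cofactor site can leave nearby loops mobile despite excellent diffraction and an unchanged fold. Because PanDDA flags differences from the average crystal, those loops can flood it with false events. Reserve apo crystals for targeting the NAD pocket, or for when a pilot proves them clean. Support for this rule is limited, so verify the background on about 40 solvent-only crystals.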